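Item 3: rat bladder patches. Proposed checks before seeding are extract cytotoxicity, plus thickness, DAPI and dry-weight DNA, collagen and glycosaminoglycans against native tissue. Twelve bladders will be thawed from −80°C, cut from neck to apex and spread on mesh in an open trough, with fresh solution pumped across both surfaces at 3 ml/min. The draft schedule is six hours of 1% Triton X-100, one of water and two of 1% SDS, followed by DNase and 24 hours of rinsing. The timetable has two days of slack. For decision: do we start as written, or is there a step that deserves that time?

A rat bladder opened from neck to apex is a thin sheet, and on mesh both faces are exposed to detergent. Does it matter that the solution flows across the tissue without being forced through it? For a thick organ it might, but diffusion distances here are short, and eight hours of detergent followed by DNase is a plausible treatment. Continuous fresh supply also carries released material away.

Residual SDS is the next concern, because it binds matrix and can kill seeded cells. However, 24 hours at 3 ml/min supplies over four liters of rinse. That does not guarantee removal, but extract cytotoxicity already tests for the consequence that matters, before any seeding.

Could the treatment be too harsh? SDS can strip glycosaminoglycans and disturb collagen, and freezing can alter structure. Yet the SDS exposure is only two hours, thawing helps rupture cells, and thickness, collagen and glycosaminoglycans will all be compared with native tissue. Mechanical testing would matter for a claim about bearing load in an implant, but the present decision concerns preparing patches for seeding.

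Uneven clearance remains possible where tissue touches the mesh or flow is slower. DAPI can show retained nuclei, while DNA per dry weight catches remnants that staining misses and avoids distortion from swelling. A preliminary run would therefore largely repeat measurements already planned, and nothing in the schedule points to a likely failure that would justify it.

The minutes should record that we start as written and leave the two days unallocated.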